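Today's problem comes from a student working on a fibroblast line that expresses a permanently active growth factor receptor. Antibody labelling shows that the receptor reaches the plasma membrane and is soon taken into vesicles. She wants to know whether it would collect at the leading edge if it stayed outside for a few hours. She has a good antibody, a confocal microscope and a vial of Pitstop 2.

Before she opens that vial, consider what can happen to mutant Kit in mast cells. It normally enters through clathrin pits and is broken down slowly. Close those pits, and it seems to enter through rafts, gain more ubiquitin and get destroyed faster. Within about three hours, the treatment meant to retain it has depleted it.

Our student should therefore try shutting both pathways from the start. She adds 50 µM Pitstop 2 with 1 µg/mL freshly prepared filipin and leaves them on for three hours at 37 °C. Filipin may do nothing visible by itself, because the raft pathway matters once clathrin is blocked.

How will she know it worked? She stains one set of cells to see whether the receptor is at the membrane. She blots another, divides the mature receptor band by a cytosolic control, and checks that the value holds up against vehicle. Both tests must pass.

Even for Kit, the evidence is limited and varies between laboratories. For her receptor, she must first compare vehicle, either drug alone and both together.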